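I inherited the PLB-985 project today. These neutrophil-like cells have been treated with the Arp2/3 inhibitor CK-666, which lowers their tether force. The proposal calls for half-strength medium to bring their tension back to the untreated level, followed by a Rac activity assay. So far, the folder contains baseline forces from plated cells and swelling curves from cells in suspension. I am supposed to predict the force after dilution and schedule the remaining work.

Before anything else, I need to pull tethers from the same cells on both sides of the dilution. The swelling curves only tell me that water entered. Surface folds can probably accommodate it without any sustained change in tension.

My prediction is that force will stay at its inhibited baseline. At most I expect twice the volume, and 2^(2/3) is about 1.6 times the area, while neutrophils have enough membrane to roughly double theirs. I am tempted to think that slack cells should tighten more, but low resting tension implies no such thing. Still, reports from different labs disagree, so I must test ours.

I will remeasure volume on plated cells at matching times, add a mock exchange with isotonic medium, and use the CK-666 drop to confirm sensitivity. I want enough pairs for the confidence interval to distinguish no change from a useful recovery.

If force stays low, I will try stronger dilutions and monitor integrity. Should Rac recover anyway, my candidates will be curvature, shape, and osmotic side effects.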